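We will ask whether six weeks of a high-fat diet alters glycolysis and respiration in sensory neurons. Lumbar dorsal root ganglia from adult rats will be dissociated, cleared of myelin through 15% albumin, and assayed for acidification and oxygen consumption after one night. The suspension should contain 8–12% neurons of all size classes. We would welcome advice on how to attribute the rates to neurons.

The proposal seeks a bulk measurement of a population that is small in number and large in cell size. Such populations are easily underestimated, since an instrument weights every cell by its activity, whereas a count weights them equally.

With nine non-neuronal cells per neuron, and glia reputed to be glycolytic, one might assign them half the acidification even after allowing for size. That can be far too high. Acting on it would mean either dismissing a real neuronal effect or purifying at the expense of the largest neurons.

In overnight cultures of this kind, non-neuronal cells can contribute minimally to both rates, probably because neurons are so much bigger. As the evidence is narrow, I recommend keeping the mixture subject to a direct control.

Plate on uncoated plastic, and shortly afterwards wash sister wells repeatedly to detach the neurons. Assay them with the mixed wells next day. Use NeuN and DAPI counts to confirm that many non-neuronal cells remain, since empty wells would also read low. With background-corrected rates, their share is (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). Calculate it for both readouts and both diets, as the diet might activate glia. Enrich only if that share could plausibly explain the dietary effect.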